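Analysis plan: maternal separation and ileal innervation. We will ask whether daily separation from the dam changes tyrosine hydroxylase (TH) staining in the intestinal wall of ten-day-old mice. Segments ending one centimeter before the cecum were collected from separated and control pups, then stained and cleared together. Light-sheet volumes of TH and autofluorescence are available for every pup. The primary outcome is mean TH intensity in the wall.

Wall completeness will be established before any intensity is read. Outer muscle can detach together with the myenteric plexus, leaving little trace in micrographs and none by eye. Sampling a fixed, apparently untorn site could therefore mistake damage for an effect of separation.

An analyst blinded to group will build 3D surfaces of each entire segment from both channels and rotate them to locate exposed submucosa, consulting slices where uncertain. Only wall retaining complete myenteric and submucosal plexuses will be eligible. Segments lacking such wall will be rejected. Weak staining alone will never justify exclusion.

Incoming mesenteric axon bundles will then be traced from outside and excised with TH displayed, because autofluorescence contours can enclose these very bright structures. No brightness cutoff will be used, since it could erase plexus. Lumen and mucosa will be omitted to limit nonsympathetic signal.

The outcome will equal summed original TH intensity within the mask divided by mask volume. These exclusions rest mainly on anatomical reasoning, so we will report trimmed and untrimmed estimates and each group's excluded fraction. Any claim about fiber density will also require fiber length from the same region.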